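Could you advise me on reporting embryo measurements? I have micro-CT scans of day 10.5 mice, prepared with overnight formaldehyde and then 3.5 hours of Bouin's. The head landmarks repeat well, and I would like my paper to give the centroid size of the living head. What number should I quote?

The customary 10–20% shrinkage allowance is too small here, as Bouin's can cost these heads roughly a quarter of their linear size. Divide your centroid sizes by 0.735, taking no cube root, and quote the rounded estimate with the measurement and divisor.

Labs report mixed results, so photograph some embryos submerged before and after processing, and check your own ratio of processed to fresh size. Next time, formaldehyde with glutaraldehyde should hold the loss to around 2–8%, although you must still verify that shape survives scanning in air.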